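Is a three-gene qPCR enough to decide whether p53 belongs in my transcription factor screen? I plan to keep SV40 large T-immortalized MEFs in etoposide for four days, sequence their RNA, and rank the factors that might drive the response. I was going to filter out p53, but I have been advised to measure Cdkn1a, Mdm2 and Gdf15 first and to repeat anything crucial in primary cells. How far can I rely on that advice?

Without the check, you risk discarding a leading candidate and assigning its targets to other factors. Large T MEFs strongly induce Cdkn1a, raise the p53 target set and stop proliferating when TRF2 is deleted. I would expect days of etoposide to induce the targets too, but that is an extrapolation for your samples to test.

Harvest while the drug is present, confirm the damage, and run the three genes in triplicate against vehicle controls. In the sequencing data, test for enrichment of the Hallmark p53 set.

You can rely on a joint rise to show that the targets respond. It does not show that p53 is working at full strength. My best guess is that heavy damage activates p53 despite large T, though other stress pathways could be raising the same transcripts. Repeating the treatment in primary MEFs is one sensible way to confirm an important negative result that might reflect weakened p53.

If the genes stay flat, study the p53 response in primary cells. If they rise together, keep p53 in your ranking and test it by knockdown alongside your other candidates.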